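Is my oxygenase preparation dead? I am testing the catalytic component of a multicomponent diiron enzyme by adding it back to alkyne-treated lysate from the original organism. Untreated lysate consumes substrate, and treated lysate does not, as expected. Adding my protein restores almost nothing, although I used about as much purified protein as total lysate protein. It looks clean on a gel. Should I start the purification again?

Flat traces like yours can arise when a large amount of active oxygenase meets a small supply of partner proteins. Turnover needs several components to work together, and the surplus probably ties up coupling protein so that few complete complexes form. Dead enzyme gives the same trace, so you cannot yet tell which you have.

Fix the lysate at about 3.3 mg protein per mL and try 0.025, 0.05, 0.1 and 0.2 mg oxygenase per mg of it. About 0.1 is a sensible first guess, while 0.25 can already be excessive. Those figures are tentative and come from one enzyme, which is why you need the series.

Also spike mock-treated lysate with your largest dose. A drop in its rate shows that the preparation inhibits the assay.

Where activity climbs in proportion to dose, subtract the treated-lysate rate and divide by the mass added to get apparent specific activity. If nothing returns, supply ferredoxin and coupling protein equimolar with the oxygenase, then check iron loading and the γ subunit before repurifying.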